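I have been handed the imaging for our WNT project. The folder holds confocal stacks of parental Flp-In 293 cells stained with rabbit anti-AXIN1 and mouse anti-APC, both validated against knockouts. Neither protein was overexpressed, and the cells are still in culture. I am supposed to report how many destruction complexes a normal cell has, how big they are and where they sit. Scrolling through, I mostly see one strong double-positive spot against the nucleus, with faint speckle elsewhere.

Counting those spots would give me one giant complex per cell. But this is a HEK293 derivative, so I should expect adenoviral E1B-55k, which sweeps endogenous AXIN1, APC, DVL2 and tankyrase into typically one 1–4 µm perinuclear aggregate. Antibody validation cannot catch that, because the proteins really are there. Still, other labs see these bodies to varying degrees, and position settles nothing. I have to check ours.

For a claim about normal cells, I would rather use a line with intact WNT signaling and no E1B-55k. For these cells, I need new coverslips.

1. I will co-stain E1B-55k. If hosts clash, I can use a direct conjugate or pair it with AXIN1 on parallel coverslips. I will also stain γ-tubulin, since such bodies can overlap centrosomes, and whether those involve E1B-55k is unresolved.
2. I will threshold E1B-55k against cells lacking it, segment in 3D and fill enclosed holes. It forms a shell, so an unfilled mask could miss the core. My resolution and registration error will set the margin.
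3. Every AXIN1/APC object overlapping the mask gets scored as E1B-associated, whatever its size. Only after excluding those will I threshold the faint speckle. This rule has not been benchmarked, so I will inspect the overlays.
4. I will deplete E1B-55k with two independent siRNAs beside a control, immunoblot at about 72 hours, and see whether the bodies persist. Leftover E1B-55k can form rods holding some tankyrase, which I must mask too. Any later signaling assay needs this knockdown as well.
5. I will compare at least 100 cells per condition, reporting aggregates, remaining foci and diffuse signal separately.
6. I will confirm in an unrelated line, because masking cannot put sequestered protein back.

The remaining foci are only candidates. Native complexes may be below confocal resolution, so diffuse staining would not mean they are absent.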